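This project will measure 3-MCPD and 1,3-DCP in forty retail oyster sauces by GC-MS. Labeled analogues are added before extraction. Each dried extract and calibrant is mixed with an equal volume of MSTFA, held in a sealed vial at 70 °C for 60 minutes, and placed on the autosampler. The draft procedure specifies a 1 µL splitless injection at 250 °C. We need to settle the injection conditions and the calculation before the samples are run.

We will keep the inlet at 250 °C. A hot inlet becomes a concern when extract and MSTFA first meet during injection. The reagent boils near 130 °C and can probably be swept from the liner before it has finished reacting, so a setting near 100 °C may respond better. Findings on that effect are mixed across laboratories, and anyone injecting that way should check it with a temperature scan.

Our extracts spend an hour with the reagent at 70 °C, so silylation is complete before they reach the instrument. The inlet only has to vaporize and transfer the derivatives, and the usual temperature suits that job.

Septa will stay unpierced until injection to prevent loss of volatile derivatives. We will plot the ratio of analyte area to labeled analogue area against calibrant concentration, read each sample from that line, and correct for sample mass and dilution. Each batch will include sauce spiked at the reporting limit and a blank after the highest standard. Results will be reported in µg/kg.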